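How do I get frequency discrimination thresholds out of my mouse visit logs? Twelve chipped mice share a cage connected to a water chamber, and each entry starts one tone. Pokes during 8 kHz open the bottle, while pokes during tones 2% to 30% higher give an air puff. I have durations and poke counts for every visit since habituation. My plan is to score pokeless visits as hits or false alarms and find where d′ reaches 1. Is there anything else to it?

Mice often pop into the chamber and straight out, apparently without wanting water, and your logger records each occasion as withholding. That adds false alarms, depresses d′ and makes their discrimination look worse than it is.

Plot your habituation durations, split by whether the mouse poked. If there's a spike of short, nearly pokeless visits, pick a cutoff covering it before looking at d′. Remove everything that short for safe and punished tones alike, poke or no poke, then score as planned. Publish the unfiltered thresholds alongside, because some hasty exits really are responses to the tone.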